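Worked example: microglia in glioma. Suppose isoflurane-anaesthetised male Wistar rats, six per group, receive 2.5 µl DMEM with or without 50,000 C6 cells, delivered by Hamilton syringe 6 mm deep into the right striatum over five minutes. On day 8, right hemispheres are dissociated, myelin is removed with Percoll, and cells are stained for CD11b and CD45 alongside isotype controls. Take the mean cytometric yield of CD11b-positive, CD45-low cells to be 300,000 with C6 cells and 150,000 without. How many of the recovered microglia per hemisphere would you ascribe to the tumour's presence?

A needle track in the striatum can itself expand microglia and recruit blood leukocytes. Here, however, both groups receive the same needle, depth, volume and infusion time, so that response is already included in the control yield. The same holds for isoflurane, which can modify inflammation, and DMEM, whose glucose and amino acids briefly alter the local environment. To explain the result, injury would have to add a whole control hemisphere's yield in the C6 group alone, which is implausible eight days after matched surgery.

Processing could matter if it treated tumour-bearing tissue differently. Dissociation kills some cells and can trim surface antigens if enzymes are used, Percoll separation loses cells with the myelin, and activated myeloid cells adhere to tubes. These losses make the yield smaller than the true population, but they are largely shared. Tumour tissue may release cells more readily, yet most of the hemisphere should still be ordinary brain at day 8, making a twofold difference in overall recovery unlikely.

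Staining raises the question of identity. Antibodies can bind myeloid Fc receptors, but the isotypes give an approximate check on that background, and C6 cells should not enter a CD11b-positive, CD45-positive gate. Recruited monocytes and neutrophils are mostly CD45-high and are therefore excluded. Some activated microglia may raise CD45 and leave the gate, while some infiltrating cells may fall within it. This blurs the boundary, but erasing the difference would require half of the gated cells in tumour-bearing hemispheres to be misidentified, which is unlikely with distinguishable low and high populations.

The subtraction therefore stands: 300,000 minus 150,000 gives about 150,000 recovered microglia per hemisphere attributable to the tumour's presence. That is half of the yield from tumour-bearing hemispheres, or a doubling over the vehicle-injected control.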